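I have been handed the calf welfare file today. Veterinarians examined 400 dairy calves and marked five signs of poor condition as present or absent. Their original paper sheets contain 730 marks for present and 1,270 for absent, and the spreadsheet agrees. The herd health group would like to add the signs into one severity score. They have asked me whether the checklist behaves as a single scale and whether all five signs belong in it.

This calls for a Rasch analysis, and before trusting its fit test I want to know whether every cell is an observation. If someone had plugged gaps with the most probable mark given the calf and the sign, those entries would follow a sharp threshold where the model expects a gradual curve. That can make Q1 condemn a sound checklist even after refitting, and even if the gaps arose by pure chance. I would then have to restore the gaps and work from recorded marks.

Five signs on 400 calves make 2,000 cells, and 730 plus 1,270 is 2,000. The original sheets account for all of them. There were no gaps to plug, so I can run the standard analysis.

I will code present as 1 and absent as 0, then check that each sign varies among calves. Next I will fit the model by marginal maximum likelihood, with the chance of a sign being 1/(1 + exp(δ − θ)). Here θ is the calf's severity, and δ is the severity at which that sign appears half the time.

For Q1, I will sort calves by their number of signs, pool thin groups, and compare each sign's observed and expected counts at the 5% level. Calves with none or all five tell me nothing about which signs appear first. I will also compute H for scalability and the separation reliability, which may be modest with only five signs.

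If Q1 rejects, I will locate the largest discrepancies and ask the veterinarians how those signs were judged before proposing any removal. If it passes and the other indices are adequate for their purpose, I will support the summed score. My report will give the difficulties with standard errors, latent variance, Q1, H and reliability, and state that the records were complete.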